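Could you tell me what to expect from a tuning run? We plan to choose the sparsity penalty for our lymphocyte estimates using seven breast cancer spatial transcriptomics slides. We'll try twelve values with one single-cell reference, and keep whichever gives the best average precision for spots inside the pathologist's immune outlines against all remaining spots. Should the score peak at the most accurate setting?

You would be optimizing against a record of what one observer noticed, with silence read as absence. Whenever such a record has gaps, correct detections in those gaps count as mistakes, and tuning rewards whatever reproduces the gaps.

Here the record is the outlines. A setting that reveals an unmarked infiltrate loses precision, while one that suppresses it gains. In theory, even a perfect detector gets an average precision of only about 0.5 if half the positive spots are marked. Your peak could therefore sit at a penalty that erases real lymphocytes.

Pathologists can omit entire dense infiltrates, so audit the labels before choosing. On each slide, collect unmarked spots whose estimates exceed the upper quartile plus 1.5 times the interquartile range, pooling across all twelve settings. Add as many random other spots, and some outlined ones. Have a second pathologist grade shuffled, spot-sized crops from 1 to 3 for infiltration, blind to group and prediction. Candidates that exceed random spots in a one-sided rank-sum test, and resemble outlined ones, indicate omissions.

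Having fixed the positive grade beforehand, redraw the tuning curve with original labels, with reviewed spots corrected, and with disputed spots excluded. If the best setting changes, treat the choice as unresolved.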